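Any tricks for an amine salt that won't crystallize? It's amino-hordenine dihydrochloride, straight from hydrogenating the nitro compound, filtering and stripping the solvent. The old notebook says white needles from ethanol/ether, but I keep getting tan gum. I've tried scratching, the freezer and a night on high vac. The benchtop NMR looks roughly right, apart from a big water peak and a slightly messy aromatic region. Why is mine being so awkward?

Your salt is most likely wet. The reduction makes two equivalents of water, aqueous HCl adds more, and a hygroscopic gum holds on to it even under high vacuum. Ether then throws out a syrup instead of needles.

There are three causes worth considering, in this order:

- Water fits your big NMR peak, though check a solvent blank, since DMSO and D2O bring their own. Strip the gum three times from absolute ethanol or isopropanol at about 40 °C, then triturate with dry ether under nitrogen.
- You may be short of HCl, because the weakly basic aniline protonates last and mixed salts crystallize badly. Bring the total to about 2.2 equivalents with HCl in dioxane or ether, then strip again.
- Impurities could explain the color and messy aromatics. Aminophenols oxidize readily, although a trace is enough to turn them tan, and brief charcoal treatment in acidified ethanol usually helps. Incomplete reduction needs another hydrogenation with fresh catalyst.

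The quickest test is to dry two 50 mg portions from ethanol, add dry HCl to one, and triturate both. If both solidify, it was water, and if only the acidified one does, it needed acid. If neither does, run LC-MS, looking for product at m/z 181, hydroxylamine at 197 and nitro compound at 211. If you hydrogenated over Pd/C with HCl present, also look for a 3:1 pair at 215/217, since an electron-rich phenol ring may pick up chlorine. That's a long shot, but if it's there, use acetic acid next time and add HCl after filtering. Don't read too much into the benchtop aromatics, since three coupled protons can look untidy at low field even when pure.

For needles, dissolve the dried material in the minimum of warm absolute ethanol, let it cool, and add dry ether until barely cloudy. Clear it with a drop of ethanol, seed with any powder from your test, and leave it stoppered at room temperature before refrigerating. Going straight to the freezer encourages oiling. Filter quickly, since drawing damp air through the crystals can turn them back to gum.

If it still oils, try ether vapor diffusion into methanol, or freeze-dry from water and use the amorphous salt if it's pure.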